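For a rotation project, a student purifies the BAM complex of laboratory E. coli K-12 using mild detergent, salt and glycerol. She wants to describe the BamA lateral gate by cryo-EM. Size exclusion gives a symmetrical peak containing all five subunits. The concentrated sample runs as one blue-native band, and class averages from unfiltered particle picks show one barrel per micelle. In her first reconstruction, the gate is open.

Question 1. When can an open gate be a product of complexes sticking together?

This can happen when extracted barrels join through exposed edge strands, forming inverted dimers whose contact involves the gate. Discarding those particles wastes protein, so one would try 200 mM arginine from solubilization through affinity elution and judge the change on a native gel.

Question 2. Does that explanation fit her sample?

It does not. Each micelle holds one barrel, even before any particles have been rejected, and the concentrated material runs as one species. No second copy is present to prop the gate open. Her preparation is already monomeric, so repeating it with arginine is unnecessary.

Question 3. How should she continue?

She should keep her buffers and collect a full dataset. She can then classify for different gate conformations, refine each well-populated class and build models where the density is clear. If the open gate holds up on refinement, she should report it as a conformation of a single BAM complex in detergent.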